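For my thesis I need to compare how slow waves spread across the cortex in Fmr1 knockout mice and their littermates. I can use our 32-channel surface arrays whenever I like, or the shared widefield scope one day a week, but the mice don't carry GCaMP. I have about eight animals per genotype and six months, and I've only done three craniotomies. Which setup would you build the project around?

I'd build it around the surface arrays. They record slow waves directly, and daily access lets you learn the surgery and recover from failures. Imaging would require viral delivery or breeding, which could consume half your time.

Spend the first month practicing on spare mice with an experienced surgeon, leaving the dura intact and moist. Place the array at fixed coordinates, ideally spanning at least 3 to 4 mm front to back, with a cerebellar reference. For terminal recordings, urethane at around 1.2 to 1.5 g/kg is usual, if your protocol allows. Hold body temperature at 37 °C and record for 30 to 60 minutes at 1 kHz or more, with the high-pass near 0.1 Hz.

Anesthetic depth changes slow waves and could mimic a genotype effect, so track breathing and Down state duration, and interleave sex-matched littermates blind. Choose one primary measure, such as median apparent speed at your electrode spacing, and treat each mouse as one observation. Eight per group will only reliably detect large differences.

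Coarse grids average out local directions, so complex waves can look flatter and faster. If one genotype seems faster, name unresolved complexity as a possible explanation, even if its maps look planar. Checking would mean imaging both genotypes and progressively downsampling to your spacing to see whether the ranking holds.

If craniotomies remain unreliable after a month, try the array on thinned skull, accepting some spatial blurring. Widefield is better only if you need fine wave structure or cortex-wide maps of wave origins, and someone nearby already has systemic AAV delivery of GCaMP working.

Before your first mouse, verify the channel map and run your whole analysis on a colleague's recording.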